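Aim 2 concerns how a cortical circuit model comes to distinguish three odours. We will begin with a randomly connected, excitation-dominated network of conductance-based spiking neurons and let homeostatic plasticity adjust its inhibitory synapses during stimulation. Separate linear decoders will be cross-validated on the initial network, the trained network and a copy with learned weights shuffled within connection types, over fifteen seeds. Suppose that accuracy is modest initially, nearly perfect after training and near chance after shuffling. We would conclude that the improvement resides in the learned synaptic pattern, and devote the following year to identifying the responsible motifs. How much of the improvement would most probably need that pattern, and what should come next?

Separate, cross-validated decoders rule out the possibility that shuffling merely invalidates an old readout, and fifteen seeds make a lucky network unlikely. The uncertainty lies in what the shuffle removes.

Shuffling is a fair test of learned structure if the network stays in a comparable operating state. Here, homeostatic plasticity adjusts each neuron's inhibition to match the particular excitation it receives. Shuffling within connection types preserves the overall weight distribution but breaks that match. Some cells can then be silenced while others fire excessively, and recurrence can push the whole circuit into saturation or synchrony. With conductance-based synapses, misplaced inhibition also changes gain through shunting. Accuracy falling below its initial level suggests that the shuffle inflicts damage beyond undoing learning.

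The starting network is a weak comparison too. Because excitation dominates, strong recurrent activity probably obscures differences between inputs. Yet separating three odours is an easy task for a random network in a stable, responsive state. Training could thus produce nearly perfect accuracy just by supplying the right amount of inhibition, and all three proposed results would follow without any odour-specific motif.

Most probably, little of the improvement needs the detailed learned pattern, and possibly none beyond each cell's total inhibition. This is a fairly confident expectation, though the exact fraction cannot be inferred from these comparisons.

Before committing the year, the next step should be to take the initial networks and scale each neuron's incoming inhibitory weights by a single factor, tuned without odour-specific input until mean firing rates match those of the trained networks. After confirming comparable synchrony, fresh decoders should be fitted on the same seeds, with shorter readout windows if accuracy is at ceiling. If this control recovers most of the gain, Aim 2 should concern how homeostasis establishes a useful operating state. Only a substantial, reproducible advantage remaining for the trained network would justify the search for motifs.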